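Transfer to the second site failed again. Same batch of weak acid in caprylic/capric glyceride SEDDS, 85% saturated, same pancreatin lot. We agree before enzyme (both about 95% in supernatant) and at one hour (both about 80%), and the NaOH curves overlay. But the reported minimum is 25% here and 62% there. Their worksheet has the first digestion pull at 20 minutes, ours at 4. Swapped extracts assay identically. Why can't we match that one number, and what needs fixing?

The sampling schedules are almost certainly the cause. Your 4 minute pull catches an early dip that has largely recovered by their first pull at 20 minutes, so each site is reporting the lowest point it happened to sample. The matching endpoints, titration curves and swapped extracts suggest that the digestion and assay have transferred well.

A weak acid near saturation in a medium-chain SEDDS is prone to this dip. Before enzyme, drug in the fine droplets counts as supernatant. In the first minutes of digestion, much of it can move into a dense oil and some precipitate, then partly return. Early digestion products may briefly exceed the medium's solubilising capacity, though that mechanism is unconfirmed.

Compare your value at 20 minutes with their 62%, if you have one. Then have both sites run in triplicate, pulling just before enzyme addition and at 2, 4, 6, 10, 20, 30 and 60 minutes after it. Use tubes preloaded with inhibitor and fix the delay before spinning, along with the force, duration and temperature. Inhibitor stops lipolysis, but precipitation and redissolution continue, so early samples cannot wait to be spun as a batch. Pipette clear of any oil just above the pellet, as it will inflate the result.

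If the 4 minute values still differ, compare that handling first, then the early pH traces, since a brief pH undershoot can precipitate a weak acid without much changing the total NaOH added.

Finally, amend the protocol to replace the reported minimum with percentage solubilised at specified times, including one at the confirmed trough, allowing wider limits on the steep early section, and record the failure as a gap in the method definition.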